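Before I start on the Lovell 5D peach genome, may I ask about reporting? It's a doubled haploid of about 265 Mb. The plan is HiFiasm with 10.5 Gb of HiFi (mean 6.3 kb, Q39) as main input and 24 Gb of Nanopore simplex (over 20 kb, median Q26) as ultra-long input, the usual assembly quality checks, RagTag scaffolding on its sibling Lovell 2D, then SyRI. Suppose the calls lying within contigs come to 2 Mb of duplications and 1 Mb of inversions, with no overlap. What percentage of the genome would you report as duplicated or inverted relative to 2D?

Q26 Nanopore means roughly one error per 400 bases, so could that create false duplications? HiFiasm builds its graph and sequence mainly from the HiFi reads, about 40-fold coverage here, and uses the roughly 90-fold Nanopore data to choose paths through repeats. Scattered errors are very unlikely to misdirect enough long reads to invent megabases of rearrangement. A doubled haploid also has no second haplotype to retain as a false duplicate, and calls within contigs don't depend on RagTag's joins.

With no overlap, the totals simply add to 3 Mb out of 265 Mb. I'd report about 1.1% relative to 2D, comprising 0.75% duplicated and 0.38% inverted.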